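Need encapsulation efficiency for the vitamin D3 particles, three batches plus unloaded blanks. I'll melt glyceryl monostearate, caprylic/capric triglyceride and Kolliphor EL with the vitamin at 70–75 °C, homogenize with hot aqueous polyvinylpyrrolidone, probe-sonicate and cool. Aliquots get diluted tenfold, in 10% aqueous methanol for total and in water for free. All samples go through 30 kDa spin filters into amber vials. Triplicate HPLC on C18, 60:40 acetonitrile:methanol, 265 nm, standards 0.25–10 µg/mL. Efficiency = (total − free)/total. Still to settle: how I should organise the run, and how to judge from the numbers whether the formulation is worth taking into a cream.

I picture myself as a vitamin D3 molecule. In the hot melt I may partly isomerise to previtamin D, a modest loss if heating is brief. After cooling I sit in lipid. Then comes the dilution for total, but 10% methanol is essentially water to me, and it neither dissolves my particle nor draws me out. At the 30 kDa filter I stay behind with the particle and never reach the vial.

If I am unencapsulated, I am barely soluble, so I join a Kolliphor micelle, precipitate or stick to the membrane. Again I miss the filtrate. Both readings will therefore be near zero and their ratio meaningless. Fixing only the total would give nearly 100% efficiency almost regardless of quality.

I would change the preparation before running the batches. For total, I'd dissolve the particles fully, for example in tetrahydrofuran or warm isopropanol, dilute into the calibration range and clarify through PTFE. I'd check recovery from spiked blanks, and pass a lipid-free vitamin and surfactant control through the spin filter. If that is retained, as I expect, I'd separate particles by size exclusion and check for crystals microscopically. Then I'd run standards, blanks, recovery controls and batches with bracketing standards. I'd advance to a cream if roughly 90% of the added vitamin is recovered, mostly with the particles, and stays there on storage.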